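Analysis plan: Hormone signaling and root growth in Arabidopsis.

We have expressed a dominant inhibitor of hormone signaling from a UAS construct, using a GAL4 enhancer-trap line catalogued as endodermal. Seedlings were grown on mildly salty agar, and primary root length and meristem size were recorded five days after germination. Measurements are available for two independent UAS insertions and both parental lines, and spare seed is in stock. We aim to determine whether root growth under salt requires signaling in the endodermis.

We will establish where the driver is active in these roots before assigning any growth effect to a tissue. Its catalogue description may come from another age, root zone or medium. Both UAS insertions depend on the same driver, so they would agree even if the inhibitor were acting in a neighboring layer.

1. We will cross the driver to a UAS nuclear red reporter and counterstain cell walls and all nuclei. Nuclear signal is easier to assign than signal along a shared cell boundary.
2. We will grow these seedlings with the experimental salt concentration, light and temperature, and image the full root thickness on day five. The meristem, elongation zone and mature zone will be scored separately.
3. A scorer who cannot see the reporter will classify each cell by position and shape as epidermis, cortex, endodermis, stele, quiescent center or root cap. Totals will be checked against normal root anatomy to catch missed deep cells.
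4. For each tissue, we will calculate coverage as its labeled cells divided by all its cells. We will calculate specificity as labeled endodermal cells divided by all labeled cells. Both are needed, because a driver can fill the endodermis and still reach much of the cortex.
5. We will compare growth with both parents, accounting for plate, and attribute any effect to the driver-expressing cells. The conclusion will list every substantially labeled tissue.
6. If another tissue is labeled, we will repeat the growth assay with drivers that separate it from the endodermis, each verified by the same counts. An effect that remains when that tissue is spared will support an endodermal requirement.

Reporter signal in a second tissue will make it a candidate without showing that it affects growth. The counts will apply only to the age, zones and medium examined.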